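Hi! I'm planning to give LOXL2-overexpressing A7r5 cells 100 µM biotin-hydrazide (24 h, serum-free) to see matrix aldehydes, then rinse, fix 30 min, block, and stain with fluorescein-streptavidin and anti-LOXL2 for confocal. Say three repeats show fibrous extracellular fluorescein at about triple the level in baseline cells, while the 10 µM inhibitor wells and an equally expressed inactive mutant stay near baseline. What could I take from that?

I'm asking first what hydrazide labelling relies on. With oxidised glycoproteins or purified proteins, it assumes that the carbonyls of interest are accessible and outnumber the others. A living culture is less tidy, but its newly deposited matrix should offer accessible allysine, and having the probe present for 24 hours lets it capture aldehydes before they crosslink. Unrelated carbonyls and endogenous biotin will add background, though they wouldn't readily explain a fibrous increase that disappears with both inhibitor and mutation.

One extra carbonyl deserves thought: LOXL2's own quinone cofactor can react with hydrazides. Could I be seeing labelled enzyme stuck to fibres? The controls don't strictly exclude that, since the inhibitor may block the cofactor and the mutant may never form it. However, this gives at most one biotin per enzyme, whereas each working enzyme can generate many aldehydes on abundant substrate. Bound enzyme would have to supply twice the entire baseline signal while making little product. That seems much less likely than ordinary turnover. Fluorescein along fibres with little anti-LOXL2 staining would weaken it further, although overlap alone would be expected either way.

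I'd take the result as good evidence that overexpressed LOXL2 generates extracellular matrix aldehydes through its catalytic activity, and that 10 µM inhibitor prevents most of that increase. I'd report it as a threefold rise in labelling, since background and competing crosslinking mean that it needn't equal the change in enzyme activity. It doesn't identify the modified proteins or measure mature crosslinks.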